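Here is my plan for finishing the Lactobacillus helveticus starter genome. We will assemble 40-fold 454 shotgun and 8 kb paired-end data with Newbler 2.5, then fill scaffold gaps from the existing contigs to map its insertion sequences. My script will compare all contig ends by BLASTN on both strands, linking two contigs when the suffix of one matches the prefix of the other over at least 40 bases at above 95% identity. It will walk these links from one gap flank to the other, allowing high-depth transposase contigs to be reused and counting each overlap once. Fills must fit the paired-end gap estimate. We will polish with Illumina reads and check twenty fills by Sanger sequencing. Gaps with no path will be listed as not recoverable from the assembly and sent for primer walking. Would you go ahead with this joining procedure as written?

Would finding no path really mean that a gap cannot be recovered? Your size test, polishing and Sanger sequencing all examine fills that were made, so none would reveal a true link that the script refused. That makes the requirement for agreement right up to both contig ends worth examining.

It is reasonable for two unique contigs. A deep transposase contig, however, pools copies with different neighbours, and its outermost bases may come from the DNA beside a single copy. Wherever else you reuse it, a strong match would break off just before that tip. You therefore risk losing the very insertion sites you want to map, and a shorter minimum overlap would not help, because the disagreement lies at the end itself.

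I would revise the joining step first. Link contigs on local alignments of at least 40 bases and above 95% identity that lead into the gap, tolerating an unmatched tip on the repeat. Discard that tip in favour of the unique flank, then walk and validate the paths as planned. Inspect the trimmed alignments by eye before ordering any primers.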